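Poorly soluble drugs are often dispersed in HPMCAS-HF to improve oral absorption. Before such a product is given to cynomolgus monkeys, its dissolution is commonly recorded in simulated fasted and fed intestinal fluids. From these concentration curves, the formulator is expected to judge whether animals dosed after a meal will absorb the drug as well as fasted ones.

Make that judgment across the fed monkey's reported intestinal range, approximately pH 5–6. Standard fed fluid, at 5.8, can dissolve a polymer that stays largely intact at 5.0–5.5, where the enclosed drug may crystallize. Test tablets for five hours in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, supplying at least double the crystalline solubility, then analyze the solids by X-ray diffraction. Absent supersaturation at the acidic end, together with crystalline residue, signals potentially reduced and greatly delayed absorption. Support for this rule is sparse, so verify it with a fed/fasted crossover.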